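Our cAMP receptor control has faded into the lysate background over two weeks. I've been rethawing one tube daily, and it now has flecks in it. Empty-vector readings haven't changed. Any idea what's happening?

Your receptor has most likely aggregated from repeated freezing and thawing. The flecks are probably precipitated protein, and the steady empty-vector readings suggest that the rest of the assay is fine. I'd retire that tube, since aggregated protein rarely recovers.

To confirm it, spin the old material at top speed for 10 minutes at 4 °C and assay the supernatant beside an untouched aliquot or fresh prep, with empty vector as usual. Include a fresh sample with excess unlabeled cAMP, around 100 µM to 1 mM, to show that the signal is specific. Run the old supernatant and pellet on a gel too.

- If fresh material works and the old receptor is in the pellet, it was aggregation, and new aliquots will fix it.
- If the receptor band is weak or has smaller fragments beneath it, proteolysis has contributed. Add protease inhibitors to the next prep and keep it cold.
- If fresh material also fails, check the labeled cAMP and remake the binding buffer. Degraded probe can lose specific binding without changing the background.

For the replacement, clear the prep well, add glycerol to 10%, and keep about 150 mM salt in the buffer, with 1 mM fresh DTT if the receptor needs reducing conditions. Keep it reasonably concentrated, ideally at least 1 mg/mL total protein, and dilute only on the day. Snap-freeze single-use aliquots of 10 to 20 µL and store them at −80 °C. Thaw one quickly, move it to ice, mix without vortexing, and discard what's left. If the control is a lysate and even one freeze hurts it, freeze small cell pellets instead and lyse one for each run. Match the glycerol in your empty-vector control.

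Finally, plot the control's signal above background by date, and repeat the plates run after it began to slip. Hits from those days are still worth following up, but you can't trust the negatives without a working positive control.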